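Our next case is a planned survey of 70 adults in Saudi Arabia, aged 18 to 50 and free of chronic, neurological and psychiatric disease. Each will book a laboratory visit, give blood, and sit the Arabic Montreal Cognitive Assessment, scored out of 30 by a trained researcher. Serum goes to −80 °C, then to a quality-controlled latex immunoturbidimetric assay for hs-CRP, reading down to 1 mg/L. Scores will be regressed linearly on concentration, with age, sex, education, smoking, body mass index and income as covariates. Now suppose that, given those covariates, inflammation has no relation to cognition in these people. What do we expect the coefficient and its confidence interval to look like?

We expect a coefficient close to zero, of either sign, with a 95% confidence interval that includes zero in about 19 of 20 such surveys. For a rough sense of scale, we can take a residual standard deviation of 2.5 points for the scores and a spread of 3 mg/L in hs-CRP after adjustment. With 70 people, the standard error is then about 0.1, so the interval extends roughly 0.2 points per mg/L on either side of the estimate.

We might wonder whether a few very high values from acute infections could manufacture a slope. Such points have leverage, but to bias the slope they would need to come with systematically unusual scores, and we have supposed that inflammation is unrelated to cognition. A chance pairing could tilt the line in one sample, which is the sampling error the interval already approximately allows for. People who feel ill also tend to postpone a booked visit, so extreme values should be rare. A typical result would thus be something like −0.04 points per mg/L, with an interval from −0.24 to 0.16.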